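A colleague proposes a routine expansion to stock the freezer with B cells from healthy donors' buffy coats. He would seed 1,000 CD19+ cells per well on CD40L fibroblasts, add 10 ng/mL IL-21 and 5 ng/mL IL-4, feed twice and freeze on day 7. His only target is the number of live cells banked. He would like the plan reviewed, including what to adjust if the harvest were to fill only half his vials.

Most people would first add stimulation, with more feeders or a clone richer in CD40L. Neither deals with the weak point of this plan, which is the IL-4. Human blood B cells on CD40L feeders with IL-21 survive less well and give smaller harvests when it is included.

While IL-4 remains, a high-CD40L clone gives worse first-week survival and expansion than a low one. Extra feeders also help less than they should. Going from 1,000 to 4,000 low-CD40L feeders roughly doubles yield without IL-4, but with it the gain shrinks and some viability is lost. Nor would reducing his dose to 1 ng/mL remove the harm to viability.

Removing IL-4 avoids the penalty at the price of IgE production, which his bank does not require. He should make that change from the first plate: seed about 4,000 feeders per well the day before, add his B cells with 10 ng/mL IL-21 only, replace half the medium with fresh IL-21 on days 3 and 5, and count and freeze on day 7.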